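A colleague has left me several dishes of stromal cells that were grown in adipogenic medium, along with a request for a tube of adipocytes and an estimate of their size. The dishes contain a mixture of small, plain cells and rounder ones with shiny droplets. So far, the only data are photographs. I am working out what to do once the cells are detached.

I cannot assume that fatty-looking cells will rise. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can yield floating adipocytes, yet six-day OP9 cultures can pellet at every stage, even above 35 µm. Nobody knows why, so skimming blindly might cost me the sample.

I'll reserve some unspun suspension, centrifuge the rest gently, and search top and bottom for nucleated, lipid-rich cells. Nothing gets thrown away until I have compared numbers and diameters with the reserve. If a layer floats, I'll harvest and wash it. If the adipocytes sink, or specific sizes are wanted, I'll sort gently by size.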